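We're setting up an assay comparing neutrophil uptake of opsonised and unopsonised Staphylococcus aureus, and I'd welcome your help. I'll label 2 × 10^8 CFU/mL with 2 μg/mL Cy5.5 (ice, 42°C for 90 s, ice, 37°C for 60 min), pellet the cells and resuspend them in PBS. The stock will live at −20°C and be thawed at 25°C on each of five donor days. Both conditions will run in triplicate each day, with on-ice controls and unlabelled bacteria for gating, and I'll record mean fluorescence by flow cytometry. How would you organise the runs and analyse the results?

This is a paired comparison with five biological replicates. Each day, split one thawed suspension into opsonised and mock-treated portions, and keep the bacteria-to-neutrophil ratio, incubation time and cytometer settings fixed. Gate single neutrophils, average the triplicates and subtract each condition's own on-ice mean to allow approximately for surface binding.

The frozen stock is what could upset this, since repeated thawing in plain PBS will kill some bacteria and may reduce their brightness. To create a false difference, though, it would have to affect one condition more than the other. Both come from the same tube each day, dead S. aureus are still readily opsonised and engulfed, and a shared change in brightness cancels in a ratio. Five single-use aliquots are convenient, but the comparison doesn't depend on them.

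The paired design therefore holds. Run a paired t-test on the logged, corrected means (n = 5), plot each donor's pair, and report the geometric mean opsonised-to-unopsonised ratio with its 95% confidence interval. Expect higher uptake with opsonisation.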